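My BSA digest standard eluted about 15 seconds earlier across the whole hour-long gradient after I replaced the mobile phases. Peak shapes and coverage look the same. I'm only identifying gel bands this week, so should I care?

No, a uniform 15 second shift on an hour-long gradient is normal after changing mobile phases. Tiny differences in acetonitrile or acid content between batches are enough to cause it, and unchanged peak shapes and coverage tell you the system is working well. Gel band identification relies on precursor masses and fragment spectra, so go ahead and run your samples.

Note the solvent change in the log and use this BSA run as your new reference. I'd only investigate if retention keeps drifting from run to run, the pressure changes noticeably, or early peptides start disappearing. In that case, purge the pumps, check for leaks and remake the solvents. If you return to scheduled methods later, check the retention windows first.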